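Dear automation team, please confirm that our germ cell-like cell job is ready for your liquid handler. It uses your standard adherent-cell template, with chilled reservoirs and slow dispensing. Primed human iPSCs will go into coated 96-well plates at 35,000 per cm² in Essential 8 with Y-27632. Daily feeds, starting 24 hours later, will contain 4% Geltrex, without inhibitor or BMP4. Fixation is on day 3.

Thanks for sending this. As written, our feeding interval determines when differentiation conditions begin. An interval that is harmless for maintenance can change the outcome when cells are choosing between fates.

The template would deliver your first matrix at 24 hours. Done by hand, that gives epiblast-like or amniotic cysts without germ cell-like cells, so we suspect that even a flawless run would lose your target population.

Please add an earlier step. For reasons nobody has established, an overlay roughly 2 hours after seeding produces germ cell-like cells among amnion-like ones. For your format, program 4% Geltrex at 2.5 hours from a separate reservoir containing 10 µM Y-27632. Keep the inhibitor-free feed at 24 hours, timed from each plate's seeding. On the first run, check TFAP2C/SOX17/NANOG counts against a plate overlaid manually at 2.5 hours.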